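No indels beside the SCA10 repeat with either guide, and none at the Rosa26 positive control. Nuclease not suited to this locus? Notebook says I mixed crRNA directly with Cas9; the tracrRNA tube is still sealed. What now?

The missing tracrRNA almost certainly explains it. The crRNA supplies the targeting sequence, but Cas9 needs the tracrRNA scaffold to load it and become active. The failed Rosa26 control fits, so this run tells you nothing against the nuclease or the SCA10 locus. Repeat it with the same guides and complete complexes.

Spin down the tracrRNA and resuspend it to 100 µM in nuclease-free duplex buffer. Mix it equally with each 100 µM crRNA in separate tubes, heat at 95 °C for five minutes and cool to room temperature, giving 50 µM duplex. For a 20 µL nucleofection of about 200,000 cells, combine 120 pmol duplex (2.4 µL) with 100 pmol Cas9 and leave it for 10 to 20 minutes at room temperature. Use fresh Cas9 rather than the leftover mixture, and keep your pulse settings the same. Include Rosa26 and a mock, then harvest at 48 to 72 hours.

If you want reassurance before using cells, incubate each complex with a PCR product containing its target, at about tenfold molar excess, for an hour at 37 °C. Treat with proteinase K before running the gel, since Cas9 holds on to the cut ends. Two fragments of the expected sizes show that the complex works.

Should Rosa26 stay negative despite cutting in the tube, work on delivery, using a fluorescent tracer to compare pulse programs. If nothing cuts in the tube, replace the RNA or Cas9. Only if Rosa26 edits and both SCA10 guides fail would I look at the locus: check the targets and PAMs against your own line's sequence, then try new guides, ordered as sgRNAs to skip annealing. Cas12a is a reasonable fallback for AT-rich flanks.

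When scoring, sequence from the unique flank toward the repeat, because slippage within the tract spoils the trace beyond it. Check repeat length separately too, since a cut there can cause contractions or expansions that an indel assay misses.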